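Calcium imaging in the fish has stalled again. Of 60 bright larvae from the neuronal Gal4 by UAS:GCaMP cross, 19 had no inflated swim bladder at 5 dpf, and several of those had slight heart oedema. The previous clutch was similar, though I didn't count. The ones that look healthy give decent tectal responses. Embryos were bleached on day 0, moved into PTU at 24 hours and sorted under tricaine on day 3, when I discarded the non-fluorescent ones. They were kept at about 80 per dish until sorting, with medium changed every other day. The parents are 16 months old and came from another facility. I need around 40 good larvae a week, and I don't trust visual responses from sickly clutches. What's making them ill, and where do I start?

My best bet is PTU combined with crowding and stale medium, which can impair swim bladder inflation and cause oedema. Start with 30 to 50 embryos per 90 mm dish, change the medium daily, and use no more than 0.003% PTU. Bleach and PTU both hinder hatching, so dechorionate stragglers by early day 3. Keep tricaine buffered and brief, and rinse well, since larvae must swim up to inflate.

The next suspect is high Gal4 or GCaMP expression, which you enrich for by choosing bright larvae. Ageing parents come third.

To separate these, split the next clutch with and without PTU, keep the non-fluorescent siblings, and score bladders and oedema at 5 dpf. If everyone recovers, it was husbandry. If only PTU dishes suffer, drop it. If bright larvae fare worst, choose moderate expressers and outcross. If all groups are sick, make fresh medium and compare single-pair crosses with young wild types, leaving some embryos unbleached.

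Meanwhile, about two thirds of your larvae inflate, so sorting 80 positives should cover your 40. Image only those with a bladder, no oedema and a good optomotor response, treating data from affected clutches as provisional. Raise replacement parents now, ideally crossing towards nacre, which removes the need for PTU and its possible effects on vision.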